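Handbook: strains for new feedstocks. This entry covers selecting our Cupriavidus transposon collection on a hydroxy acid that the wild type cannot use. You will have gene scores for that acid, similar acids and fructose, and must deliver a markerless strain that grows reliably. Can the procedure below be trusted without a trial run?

1. Grow the top hit's deletion beside the wild type, because even poor growers can score hugely when most competitors cannot grow.
2. If growth is poor, find a regulator with a positive target score, however small. Strong enrichment on similar acids but not fructose, plus neighboring catabolic genes, supports it.
3. Add its deletion, even if that alone gives no growth, because single insertions never test pairs.
4. Compare the double, both singles and the wild type.

You can rely on the reasons in steps 1 and 3. Needing both deletions is established for only one Ralstonia repressor pair, so run the growth comparison before delivering anything.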